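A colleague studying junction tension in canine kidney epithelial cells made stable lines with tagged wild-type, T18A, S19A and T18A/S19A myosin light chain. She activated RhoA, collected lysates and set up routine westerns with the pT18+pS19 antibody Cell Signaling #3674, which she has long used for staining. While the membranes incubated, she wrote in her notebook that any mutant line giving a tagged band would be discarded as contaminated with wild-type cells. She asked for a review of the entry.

Keep the S19A line even if it gives a band. Its T18 remains available to Rho-kinase, and on westerns that one phosphate is enough for #3674 to recognize this mutant. Correct lines should therefore give signal for wild type and S19A, and none for T18A or the double mutant. Her experience with staining cannot settle the matter, since the same antibody scarcely stains cells expressing S19A.

The notebook should replace the discard rule with two checks. First, she should probe with a pS19 antibody. Tagged S19A should be negative, whereas contaminating wild type would react. A vector-only lysate will show which bands are endogenous.

Second, she should run Phos-tag gels and probe parallel blots with #3674 and a total light chain antibody. Identically tagged wild type provides a ladder of zero, one and two phosphates, in ascending order. Genuine S19A should reach only the one-phosphate rung.

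This cross-reaction was characterized in porcine endothelium, so its strength in her cells is uncertain. A faint or missing S19A band would not condemn the line either.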